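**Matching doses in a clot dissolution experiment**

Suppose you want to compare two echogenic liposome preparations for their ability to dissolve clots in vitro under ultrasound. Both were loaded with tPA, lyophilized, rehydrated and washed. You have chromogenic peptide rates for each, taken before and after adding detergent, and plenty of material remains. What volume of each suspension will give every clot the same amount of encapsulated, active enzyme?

The volumes depend on how you measure the encapsulated pool. It is tempting to use the activity gained on lysis, but tPA inside these liposomes can already cleave small peptides. The gain may be close to zero, and a dose calculated from it could be far too large. Counting everything in the washed pellet also fails, since some enzyme is bound to the surface.

The protein inhibitor PAI-1 separates the pools because it reaches only exposed tPA.

1. Bring each preparation and a free tPA reference to 3–5 µM tPA in 20 mM HEPES, 130 mM NaCl, pH 7.4.
2. Divide each among four tubes, keeping final volumes equal. Give C and D 0.5% Triton X-100, give A and B buffer, and wait five minutes at room temperature.
3. Give B and D a two- to fourfold molar excess of active PAI-1 over total tPA, give A and C buffer, and wait another five minutes.
4. Dilute 40-fold, then serially, in buffer with 1 mg/mL BSA.
5. Combine 100 µL with 100 µL of 2 mM Pefachrome tPA. Record blank-corrected initial slopes at 405 nm, using dilutions where rate tracks concentration.
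6. Calculate the enclosed fraction as **B/A**, and state the background, D/C, beside it.
7. Convert A to undiluted activity per milliliter using free tPA standards. Then **volume = desired enclosed activity ÷ (activity per milliliter × B/A)**.

Beginners may discard tube B because the inhibitor seems not to have worked. Its remaining activity is exactly what they need, provided that it resists additional PAI-1, largely disappears in D, and is nearly absent with free tPA. This establishes shielding, although it does not prove residence in the lumen.

The supporting evidence is narrow and other laboratories' results are mixed, so test both preparations. Correct C for Triton's effect on free enzyme. If it clearly exceeds A, use that corrected C for total activity and 1 − (A − B)/C for the fraction.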